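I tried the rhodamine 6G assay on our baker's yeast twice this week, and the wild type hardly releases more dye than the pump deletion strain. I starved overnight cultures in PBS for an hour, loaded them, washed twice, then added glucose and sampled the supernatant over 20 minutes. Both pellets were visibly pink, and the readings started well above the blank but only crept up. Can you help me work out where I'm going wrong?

The likeliest problem is the overnight cultures. Pdr5, the main rhodamine 6G pump, is most abundant during exponential growth and falls as cells approach stationary phase, so your wild type may resemble the deletion. Dilute into fresh YPD at an OD600 of about 0.2 and harvest near 0.8 to 1.

Next, an hour in PBS may leave enough energy for pumping during loading and washing. Try 5 mM 2-deoxyglucose in 50 mM HEPES at pH 7 for one to two hours at 30°C, with 10 µM dye for at least the last 30 minutes. Wash cold until the supernatant reading levels off, as your high starting signal probably reflects carryover or surface dye. Pink pellets alone don't prove it got inside.

Resuspend in warm buffer without deoxyglucose, match densities and split each strain into tubes with and without 2% glucose. Sample for 30 minutes, spinning immediately and avoiding the pellet. You want a glucose-dependent rise that is much larger in the wild type. Running an overnight culture alongside will show whether growth phase was responsible.

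If it stays flat, spot both strains on a cycloheximide or fluconazole dilution series. A pdr5 deletion should be clearly more sensitive; if it isn't, verify the strains.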